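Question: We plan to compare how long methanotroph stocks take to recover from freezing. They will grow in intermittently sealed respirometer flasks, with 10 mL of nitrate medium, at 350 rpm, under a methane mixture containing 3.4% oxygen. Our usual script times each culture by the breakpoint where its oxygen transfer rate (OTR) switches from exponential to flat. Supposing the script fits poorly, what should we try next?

Best answer: Your script assumes that demand climbs until it meets a fixed supply limit, but your cells draw on a small reserve whose level also drives its delivery. In any such arrangement, heavier use lowers the reserve and weakens the supply, so the limit can make itself felt gradually.

Here the reserve is headspace oxygen. A given uptake removes about six times the share that it would from air, and the level falls both during closures and across cycles. That probably helps to blur the transition, though the cells' oxygen affinity may matter too. A breakpoint forced onto such a curve will tend to land after growth has slowed, and you would count hours of restricted growth as recovery time.

With this gas, expect the OTR to round into its plateau over several hours. There is no sharp corner for a better script to find. Instead, plot ln(OTR) against time and identify each culture's straight stretch. Choose one OTR threshold that lies within that stretch for every stock, and compare the times at which they cross it, checking that the slopes are similar. To confirm that the shoulder reflects gas transfer, run one stock at 5, 10 and 20 mL. The larger fills should slow earlier and level off lower.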